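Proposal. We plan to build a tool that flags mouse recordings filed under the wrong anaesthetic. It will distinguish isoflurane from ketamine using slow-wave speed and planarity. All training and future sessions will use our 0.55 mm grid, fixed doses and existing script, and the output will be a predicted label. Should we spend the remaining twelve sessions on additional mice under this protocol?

Review. Your inputs are derived measures, and those can separate groups through a trait other than the one they are named for. Here, wide electrode spacing can make complex waves seem more planar and faster, probably by averaging away differences in direction. Isoflurane may be affected enough to overtake ketamine, and this could well happen in your recordings.

It would cause an error if you claimed that one drug really speeds propagation, or transferred the tool to another spacing. However, you will only predict labels, on the same grid at the same doses. Whatever the grid does to the training data it will also do in service, and validation measures accuracy with that effect included.

Go ahead with the additional mice. Balance sessions between the drugs, hold out whole animals, and report how often their labels are correct.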